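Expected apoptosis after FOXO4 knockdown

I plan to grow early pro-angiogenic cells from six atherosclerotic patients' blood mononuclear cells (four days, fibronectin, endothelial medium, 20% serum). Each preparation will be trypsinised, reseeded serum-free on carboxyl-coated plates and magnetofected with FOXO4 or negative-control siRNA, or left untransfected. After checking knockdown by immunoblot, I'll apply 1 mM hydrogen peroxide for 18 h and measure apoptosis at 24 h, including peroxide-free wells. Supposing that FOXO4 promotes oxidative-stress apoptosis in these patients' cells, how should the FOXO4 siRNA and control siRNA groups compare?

After four days on fibronectin, your cells will be largely monocyte-like and accustomed to strong survival signals from serum and matrix. Trypsin and serum-free reseeding withdraw both, so Akt activity should fall and FOXO proteins move towards the nucleus before the siRNA has acted. Some cells may commit to death then. To hide your effect, however, this would have to kill most of them or leave only resistant survivors. These cells reattach readily, magnetofection is brief, and both siRNA groups receive the same handling. Your peroxide-free wells will show the cost, and restoring serum while knockdown develops will limit it.

The cells next meet peroxide while carrying iron oxide particles, which could add radical damage and push them towards FOXO4-independent necrosis. A 1 mM dose is substantial, but monocyte-like cells have considerable catalase and peroxidase activity, and most of the iron remains in coated particles within endosomes. They will probably experience a sharp pulse that fades over roughly an hour or a few hours, depending on density and medium, followed by time to express pro-apoptotic genes and activate caspases. A 24 h reading suits that sequence. Iron loading is matched between the siRNA groups, and much greater death in control-siRNA than untransfected cells would reveal serious sensitisation by the delivery. Because you confirm protein depletion first, the cells should also be short of FOXO4 when the pulse arrives.

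Given your premise, expect less peroxide-induced apoptosis with FOXO4 siRNA than with control siRNA. Protection should be partial, since knockdown is incomplete and FOXO3 and other death pathways remain. Control-siRNA cells should resemble untransfected cells or fare slightly worse, while peroxide-free wells should show lower apoptosis and a smaller gap between siRNAs. Compare the increase over the matching peroxide-free wells within each patient, including any detached cells in the measurement.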